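Two arginines, at positions 42 and 93, are commonly mutated together to stop the scaffold protein TKS5 binding lipid. The protein then leaves endosomes, but mainly because the second substitution breaks its association with a membrane protein. An alteration with two effects makes the advertised one seem larger than it is.

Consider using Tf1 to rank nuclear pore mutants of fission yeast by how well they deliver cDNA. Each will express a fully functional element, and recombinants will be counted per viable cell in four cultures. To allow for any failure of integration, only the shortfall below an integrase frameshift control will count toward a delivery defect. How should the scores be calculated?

The allowance rests on another alteration with two effects. Catalysis corresponds to lipid binding, and the overlooked protein association to integrase's known ability to promote recombination without catalysing anything. The frameshift loses both, so the allowance is too generous. A pore mutant at 45% of wild type would match it and be scored as delivering normally.

The proper denominator is the mean of several active-site mutants that make normal amounts of integrase but cannot integrate, about 0.67 of wild type. Measure this alongside the samples and divide each relative frequency by it. Our example becomes 0.45/0.67, roughly a third short. Treat the score as approximate, and check Gag, integrase, cDNA and the host's ability to recombine before blaming delivery.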